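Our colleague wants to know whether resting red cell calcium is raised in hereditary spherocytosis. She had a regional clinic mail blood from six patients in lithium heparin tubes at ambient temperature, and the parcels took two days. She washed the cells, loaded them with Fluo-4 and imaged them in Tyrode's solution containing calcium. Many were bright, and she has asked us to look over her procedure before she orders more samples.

The journey could explain that brightness. Warm cells in heparin exhaust their glucose, lose ATP and become leaky to calcium, so they read high in Tyrode's solution. She should collect again in fully filled citrate-phosphate-dextrose-adenine (CPDA) tubes and ship at 4°C, unfrozen, alongside healthy blood. Citrate's chelation barely changes the baseline, while fuel and cold help hold it for about three days. Results are mixed between laboratories, and patient cells may deteriorate faster, so she should first check stored patient and control blood against each donor's fresh reading.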